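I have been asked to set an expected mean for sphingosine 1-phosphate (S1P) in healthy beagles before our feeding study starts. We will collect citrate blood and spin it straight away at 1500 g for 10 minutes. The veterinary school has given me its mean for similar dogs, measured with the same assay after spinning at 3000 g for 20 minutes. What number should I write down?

Their spin is both longer and harder than ours. My instinct says we will keep more platelets and read higher, but a moderate spin can already remove that large contribution. In human citrate plasma, 20 minutes at 2000 g or more can lift S1P slightly, perhaps from squeezed erythrocytes.

Platelet clearance varies inexplicably between labs, so I need counts from both preparations. Only if both are platelet-poor will I pencil in a mean somewhat below theirs. Human findings are mixed and dogs may differ, so I will split fresh draws between the two settings to check.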